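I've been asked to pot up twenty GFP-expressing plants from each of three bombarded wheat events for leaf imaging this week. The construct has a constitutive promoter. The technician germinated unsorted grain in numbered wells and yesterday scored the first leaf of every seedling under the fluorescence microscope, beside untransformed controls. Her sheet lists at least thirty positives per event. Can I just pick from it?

What matters is which tissue she looked at. Had she scored endosperm, I would need to check each event against its seedlings, even with a neat 3:1 ratio. In bombarded wheat, glowing endosperm leaves you about a tenth short of glowing seedlings overall, and sometimes with none. But her scores come from the leaves of the very plants we will image, so expression has already been seen where we need it. I'll take twenty healthy positives per event from her sheet, label them and pot them today.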